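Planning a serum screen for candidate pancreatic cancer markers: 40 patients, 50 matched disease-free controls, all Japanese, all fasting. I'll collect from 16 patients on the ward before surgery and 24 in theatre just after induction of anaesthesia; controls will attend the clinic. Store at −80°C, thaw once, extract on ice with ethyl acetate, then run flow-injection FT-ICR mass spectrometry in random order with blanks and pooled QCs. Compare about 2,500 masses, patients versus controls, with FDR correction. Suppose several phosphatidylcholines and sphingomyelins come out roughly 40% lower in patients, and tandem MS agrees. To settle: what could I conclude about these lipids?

Flow injection ionises the whole extract together, so each signal reflects both the lipid's concentration and suppression by whatever accompanies it. Random order, blanks and pooled QCs cover drift and background, while tandem MS supports the identities.

The one collection difference worth sizing is that 24 patients are sampled after induction. Early intravenous fluid dilutes serum by very roughly 5–10%, and propofol emulsion, if used, adds a little triglyceride and egg phosphatidylcholine. These lipids travel in lipoproteins that turn over in hours to days, so minutes of anaesthesia will barely deplete them. To produce a 40% overall fall with the 16 ward patients normal, the theatre samples would have to drop by about two thirds. Neither dilution nor suppression from an induction dose plausibly does that, and the ward samples provide a direct comparison.

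These phosphatidylcholines and sphingomyelins can therefore be taken as lower in the patients' serum, and they are reasonable candidate markers. The next step is targeted quantification in an independent cohort, including benign pancreatic and biliary disease to establish specificity.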